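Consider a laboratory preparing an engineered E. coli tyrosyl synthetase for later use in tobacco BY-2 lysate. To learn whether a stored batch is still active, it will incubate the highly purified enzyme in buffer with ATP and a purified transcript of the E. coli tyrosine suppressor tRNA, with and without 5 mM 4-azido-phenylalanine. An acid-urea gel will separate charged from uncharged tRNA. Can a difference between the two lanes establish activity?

It can. Dependence on the analogue is insufficient evidence when the assay takes place in BY-2 lysate, which supports readthrough with this tRNA and analogue even without added synthetase. Here the assay takes place in buffer, and the stored enzyme is the only catalyst available.

The standard analysis therefore applies. In each lane, divide the charged band's intensity by the sum of the charged and uncharged bands. Subtract the fraction obtained without analogue from that obtained with it, and take a reproducible increase as evidence that the batch is active.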